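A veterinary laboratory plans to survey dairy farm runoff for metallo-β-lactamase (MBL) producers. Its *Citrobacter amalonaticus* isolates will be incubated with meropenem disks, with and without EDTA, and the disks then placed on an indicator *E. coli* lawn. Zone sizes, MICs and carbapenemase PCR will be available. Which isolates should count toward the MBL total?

The natural first move is to count every isolate whose small zone grows with EDTA. To see what that assumes, follow the drug.

The zone reflects how much meropenem survives. Roughly, drug lost equals activity per cell multiplied by cell number and time. A heavy inoculum can therefore make a weak enzyme look like a carbapenemase.

EDTA inhibits MBLs, but a larger zone identifies one only if nothing else can enlarge it. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies breaks that assumption, testing positive in both assays without an MBL. EDTA might suppress the isolate or sensitize the indicator, and neither account is proven. Whether *C. amalonaticus* behaves similarly is unsettled, so check for it here.

Could we simply discard susceptible, PCR-negative isolates? That would risk losing true MBLs, which can have low carbapenem MICs, test ceftazidime-avibactam susceptible and, like IMP-27, escape a PCR panel. We need independent evidence about the enzyme, which leads to these steps.

1. Mark double positives with no MBL gene as unconfirmed, and keep handling them as possible carbapenemase producers.

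2. Block serine enzymes instead. Put a 1 µL loopful into each of two tubes of 2 mL broth. Add an imipenem disk to one and an imipenem-relebactam disk to the other. Incubate for four hours at 35°C, plate on the indicator and read after overnight incubation.

3. Compare with KPC, NDM and carbapenemase-negative controls, as no cutoff is established. Relebactam does not inhibit MBLs, so even partial zone recovery supports serine activity. It neither rules out a serine carbapenemase nor explains the EDTA result.

4. Sequence when recovery is missing or ambiguous, or the enzyme otherwise remains unresolved. The inhibitor test's reliability on low-MIC MBL producers is uncertain.

Count isolates with confirmed MBL genes whatever their MICs, and list unresolved ones separately until their workup is complete.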